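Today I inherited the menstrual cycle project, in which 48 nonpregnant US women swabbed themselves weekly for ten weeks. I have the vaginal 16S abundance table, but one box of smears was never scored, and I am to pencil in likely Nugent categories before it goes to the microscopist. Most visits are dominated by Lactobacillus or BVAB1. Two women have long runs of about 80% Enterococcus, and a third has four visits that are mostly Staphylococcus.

My first instinct is to add up points. No lactobacilli means four, cocci add nothing, and those three women come out intermediate. But communities like theirs most often score 0–3 on real slides, so that is what I should enter.

Why might the sum miss? Reads are proportions, while the microscopist counts cells. Just one to four Lactobacillus-like rods per field give a score of 2 when other scored forms are absent. That explanation is untested, so I won't present it as fact.

I need stable labels first. After reconciling taxon names with VALENCIA, I'll give each visit the subtype with the greatest Yue–Clayton similarity, Σpq / (Σp² + Σq² − Σpq), where p holds my proportions and q the centroid's. Poor or nearly tied matches get a manual look. Then IV-C2 (Enterococcus), IV-C4 (Staphylococcus) and the Lactobacillus types are pencilled in as low, and BVAB1-rich visits as high.

The microscopist must not see my guesses. Afterward I'll tabulate scores by subtype, counting women as well as visits, because three women cannot supply precise probabilities.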